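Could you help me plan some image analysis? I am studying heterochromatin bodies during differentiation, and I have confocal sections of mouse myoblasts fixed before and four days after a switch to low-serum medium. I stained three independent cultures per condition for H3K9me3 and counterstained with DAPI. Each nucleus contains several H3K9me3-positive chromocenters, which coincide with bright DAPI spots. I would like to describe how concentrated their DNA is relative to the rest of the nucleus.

DAPI intensity reflects both how much DNA is present and how well that DNA binds the dye. The two can diverge badly in the Pdd1p bodies of developing Tetrahymena macronuclei, which look dim with DAPI but stain intensely with an anti-DNA antibody. Those bodies probably concentrate DNA, and assessing them calls for the antibody, supported by in situ hybridization. Your structures are mouse chromocenters, which are compact and DAPI-bright. There is no apparent depletion to investigate, so go ahead with your DAPI images.

1. Check that acquisition settings match between conditions and that chromocenter pixels are unsaturated. Clipped peaks would reduce the measured contrast.
2. Select intact interphase nuclei by a fixed rule, and use one well-focused section from each. Projections mix the bodies with material above and below them.
3. Outline each nucleus from DAPI and its chromocenters from H3K9me3, so that the bodies are not selected by the intensity you intend to measure.
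4. Define nucleoplasm as the remaining nuclear area, leaving out nucleoli and the nuclear rim. Measure background in a nearby cell-free region.
5. For each nucleus, calculate R = (mean chromocenter intensity − background) / (mean nucleoplasm intensity − background). Expect values above 1.
6. Record chromocenter number and area too, since chromocenters can cluster during differentiation and optical blur reduces the contrast of small objects.
7. Average R within each culture, then compare conditions with cultures as the replicates.

Report the result as relative DAPI enrichment. Mouse major satellite DNA is AT-rich, which favors DAPI fluorescence, so the ratio is not an exact fold difference in DNA concentration. The usual reading of these bright spots as DNA-dense heterochromatin is sound.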